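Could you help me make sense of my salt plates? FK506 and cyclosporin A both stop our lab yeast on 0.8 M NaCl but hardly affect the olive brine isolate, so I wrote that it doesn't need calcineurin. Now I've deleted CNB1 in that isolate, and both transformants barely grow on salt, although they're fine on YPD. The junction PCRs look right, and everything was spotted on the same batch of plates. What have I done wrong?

Probably nothing at the bench. The conclusion just went further than the drug result allows. Your isolate most likely does need calcineurin on salt, and the drugs aren't inhibiting it well. Both must get in, stay in and bind enough partner protein, so both can fall short in one strain. Stopping the lab yeast shows that they're active, but says little about inhibition inside the isolate. Two transformants that are fine on YPD but fail on NaCl are just what you'd expect from losing CNB1.

My first bet is that too little drug stays inside, through stronger efflux or poorer uptake, since that could affect both compounds. Next, the isolate may tolerate salt well enough that a little residual calcineurin activity suffices, whereas the deletion leaves none. Scarce partner proteins or altered drug binding are less likely, because FK506 works through Fpr1 and cyclosporin through Cpr1, so it would take two changes or one in calcineurin itself.

I'd spot the isolate, both deletions and the lab strain on 0, 0.4, 0.8 and 1.2 M NaCl, with vehicle, FK506 at 1, 5 and 10 µg/ml, or cyclosporin at 10, 50 and 100 µg/ml. Add the drugs once the agar has cooled to about 55 °C. If more drug or more salt makes the isolate resemble the deletion, inhibition was partial. If nothing shifts, a calcium-induced CDRE-lacZ reporter will show whether the drugs touch calcineurin at all. Then try deleting PDR5, or its equivalent in your species, and sequence the immunophilin and calcineurin genes if that doesn't sensitise it.

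Alongside this, put CNB1 back under its own promoter, ideally at its native locus, using a drug marker as the isolate is probably prototrophic. Rescue would rule out a side effect of the transformation. A PCR inside the ORF is also worthwhile, since junctions don't exclude a remaining copy. Judge dependence by comparing the untreated deletions with their parent, and check in shaken liquid culture before ranking strains, as growth on agar may understate it.

For now, you could write: "Growth on 0.8 M NaCl was largely insensitive to FK506 and cyclosporin A at the concentrations tested, but was severely impaired by deletion of CNB1."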